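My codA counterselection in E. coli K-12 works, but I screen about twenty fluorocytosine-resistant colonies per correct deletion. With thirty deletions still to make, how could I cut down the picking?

I'd add a second counterselectable gene, such as sacB, to the cassette. Most of your background is probably from mutations in codA, or in host genes such as upp and codB, and these won't protect against sucrose. Select on your fluorocytosine medium with 5 to 6% sucrose and no added NaCl at 30 °C, testing the combination on one deletion first. With thirty to go, the cloning should pay for itself.

Meanwhile, replica plate onto the cassette's antibiotic and run PCR only on sensitive colonies, since spontaneous escapers usually keep the marker. Test three or four fresh intermediates and use the one with the lowest background, which avoids jackpots. If you're recombineering, allow at least four hours of outgrowth so that chromosomes segregate and leftover CodA dilutes out.

If the wrong colonies are already antibiotic sensitive and give a wild-type band, you're seeing plasmid excision back to the parent, and sacB won't help. Use equal homology arms of 700 to 1,000 bp, and consider whether the deletion impairs growth.

If scars are acceptable, P1 transduction from the Keio collection followed by FLP excision needs very little screening, although accumulated FRT sites can recombine in one strain. For many scarless deletions in the same background, I'd switch to Cas9 with lambda Red.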